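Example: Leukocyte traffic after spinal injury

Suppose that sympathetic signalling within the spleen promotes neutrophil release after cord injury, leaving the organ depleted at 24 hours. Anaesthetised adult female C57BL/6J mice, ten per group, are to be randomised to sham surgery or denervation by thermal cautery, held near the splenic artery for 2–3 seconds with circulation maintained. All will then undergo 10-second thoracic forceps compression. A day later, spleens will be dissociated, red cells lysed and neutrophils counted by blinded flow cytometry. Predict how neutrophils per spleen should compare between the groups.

Sympathetic fibres reach the spleen in a plexus running along the splenic artery, so cautery there interrupts their signals while blood continues to flow. Could spared or regrowing fibres hide the effect? Regrowth takes weeks, far longer than this experiment. A few fibres may survive, but with the main supply interrupted they would be expected to shrink the difference without abolishing or reversing it.

Under the stated hypothesis, sham-operated mice will release splenic neutrophils after compression, whereas denervated mice will retain more of theirs. **Neutrophils per spleen should therefore be higher in the denervated group at 24 hours**, by an amount that depends on how much release is nerve-driven.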